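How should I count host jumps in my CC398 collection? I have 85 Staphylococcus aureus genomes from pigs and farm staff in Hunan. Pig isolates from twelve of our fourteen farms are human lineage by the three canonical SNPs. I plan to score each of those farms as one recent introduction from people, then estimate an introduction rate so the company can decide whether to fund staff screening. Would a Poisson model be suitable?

Check the events before modelling them, because those twelve farms may represent no recent introductions from people at all. A human SNP call only excludes the classic livestock lineage of Europe and North America. China has a separate, decades-old animal clade, including pig MRSA, that gives the same call. Splitting a tree in two also hides it.

1. Build a recombination-masked core-genome tree with international references and Chinese animal, worker and patient genomes. The regional animal genomes matter most. Include methicillin-susceptible ones, which form most of that clade.
2. Use the SNPs just to find the classic livestock branch.
3. Annotate all clades with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.
4. Classify by supported membership. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group with animal isolates and lack a complete immune evasion cluster, with tet(L), erm(B) and aac(6')-aph(2'') as support. Human-associated isolates have human SNPs, group with human isolates and generally keep their immune evasion genes. Anything else stays unresolved.
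5. Derive local markers from farm and hospital collections of the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting and under 30% of both in the other. Farm-wide markers may mostly reflect CC9.
6. Confirm that hosts and gene content agree within each clade. No single gene is decisive, and aac(6')-aph(2'') is common in hospital clones too.

Now recount. Pig isolates nested in human-associated clades are your candidates for recent introduction, while those in the regional clade are consistent with circulation among animals. Few farm CC398 MRSA have been sampled in China, so let your own tree establish the proportions before you estimate a rate or advise on screening.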